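The purpose of thermogravimetry, in today's reading, is to weigh a polymer coating by burning it off carbon nanotubes. It overestimates polyamine coatings, probably because some tube burns along with them. Bare tubes withstand that heat, so the blank gives no warning. What I take from this is that a clean reference can't expose a contribution that arises only in the real sample.

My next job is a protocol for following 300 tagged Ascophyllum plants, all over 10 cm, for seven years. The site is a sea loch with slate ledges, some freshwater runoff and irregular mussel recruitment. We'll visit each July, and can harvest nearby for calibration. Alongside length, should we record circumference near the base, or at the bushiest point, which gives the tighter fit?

That tighter fit is earned on clean specimens, and I'd be applying it to everything a tape surrounds in the field. The calibration plants are my bare tubes. Mussels in the canopy are the extra carbon, raising the total under another name, and a good year for them would pass for seaweed growth. The nanotubes don't warn me about the second difficulty, which comes from field experience: byssus threads bind the shoots, and freeing them tears off the biomass I want to track.

So I choose the base, 2–3 cm above the holdfast, with the canopy left tangled. I'll fit log mass to the log of length times basal circumference, using about 200 nearby plants, measured and then cleaned and weighed. Roughly double the log-scale scatter is a fair price for seven comparable years. The protocol must also fix tape height and tension, since a 10% slip in basal girth still shifts mass by about 20%.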